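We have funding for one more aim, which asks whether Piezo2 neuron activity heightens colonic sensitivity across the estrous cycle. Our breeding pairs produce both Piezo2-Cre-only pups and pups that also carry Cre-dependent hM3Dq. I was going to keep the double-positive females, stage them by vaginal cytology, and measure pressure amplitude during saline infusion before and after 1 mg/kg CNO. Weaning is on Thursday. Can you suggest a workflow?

Keep the Cre-only pups of both sexes, and deliver hM3Dq to their colonic afferents by virus. Your planned dose can kill double-positive females, and their respiratory distress occurs regardless of estrous stage. Lower doses and intrathecal delivery have not produced a workable window, and adding virus to those animals would not protect them.

Once the mice are adults, combine about 5 µL of retrograde AAV encoding hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Place four injections in the colonic muscle along a 1 cm segment roughly 3 cm from the anus, missing the lumen and vessels. Two months later, stage the females, record baselines, administer 2 mg/kg CNO intraperitoneally, and retest within one to two hours while checking their breathing. Histology should show mCherry in T13–L2 and L6 ganglia, with none in L4.

The brothers are your positive controls. Test the sex-by-treatment interaction before dividing females by stage, because they may not become hypersensitive at all. Only small experiments support that expectation, so pilot it before committing the whole budget.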